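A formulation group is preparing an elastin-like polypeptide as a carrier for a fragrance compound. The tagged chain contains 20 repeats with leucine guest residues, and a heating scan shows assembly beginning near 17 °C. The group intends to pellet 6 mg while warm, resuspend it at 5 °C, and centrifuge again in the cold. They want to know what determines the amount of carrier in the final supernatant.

Begin with a mass balance. Product recovered equals product in the warm pellet minus product that sediments in the cold. Recovery therefore depends on breaking up aggregates before the second spin.

A heating scan locates only assembly. Disassembly can require a lower temperature, and the gap is called hysteresis:

H = T(assembly) − T(disassembly).

Thus T(disassembly) = 17 °C − H. Cooling to 5 °C suffices only if H is under about 12 °C. If H were 20 °C, the sample would need to reach −3 °C. Short leucine chains can have gaps too large for chilling to bridge, even when long ones dissolve easily. The procedure follows from this.

1. Each heating risks creating persistent aggregates, so minimize cycles. With a histidine tag, lysis in 8 M urea and metal-affinity purification can reduce them to one.
2. Limit warm exposure, including time on the bench. Heat just enough to aggregate, spin at once, and ice the pellet.
3. Precipitation becomes troublesome above roughly 0.4 mg/mL, so aim throughout for volume > mass ÷ 0.4 mg/mL. Here, resuspend in more than 15 mL of ice-cold buffer.
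4. Since neither cooling nor dilution reliably undoes existing aggregates, supply mechanical energy. This is the key addition: bath sonicate on replenished ice before the cold spin, for 30 minutes initially and longer if the pellet requires it.
5. Spinning hides the loss, so test unspun material by dynamic light scattering in a prechilled cuvette at 5 °C. Expect under about 10 nm for chains and hundreds of nanometers or more for aggregates. For crude samples, compare a trial supernatant and pellet on a gel.
6. If insoluble product remains, add cold buffer and repeat sonication before spinning.
7. Thawed concentrated stocks may also contain aggregates, so sonicate those too.

The mass balance is general, but the threshold and timing are rules of thumb, and findings vary among laboratories. Verify recovery on a small portion, especially above 1 mg/mL.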